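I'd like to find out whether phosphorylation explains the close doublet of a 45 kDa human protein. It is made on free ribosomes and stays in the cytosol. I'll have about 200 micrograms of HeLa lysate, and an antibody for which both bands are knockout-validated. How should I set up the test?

A cross-reacting band would be the first concern, but the knockout validation disposes of it. You will be inferring a modification from migration, which can fail when a second modification conceals the first, possibly by masking its shift or sheltering it. With N-glycoproteins, an active phosphatase can leave a doublet intact, as can PNGase F, although the two together merge it.

That requires N-glycans, which are attached in the endoplasmic reticulum. Your protein never goes there, so deglycosylation would add nothing.

Use the ordinary test. Lyse with protease inhibitors, then incubate equal aliquots for 30 minutes at 30 °C in manganese-containing buffer, with no enzyme, lambda phosphatase, or phosphatase plus its inhibitors. Run them side by side, and look for merging that preserves the total signal and is blocked by the inhibitors.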